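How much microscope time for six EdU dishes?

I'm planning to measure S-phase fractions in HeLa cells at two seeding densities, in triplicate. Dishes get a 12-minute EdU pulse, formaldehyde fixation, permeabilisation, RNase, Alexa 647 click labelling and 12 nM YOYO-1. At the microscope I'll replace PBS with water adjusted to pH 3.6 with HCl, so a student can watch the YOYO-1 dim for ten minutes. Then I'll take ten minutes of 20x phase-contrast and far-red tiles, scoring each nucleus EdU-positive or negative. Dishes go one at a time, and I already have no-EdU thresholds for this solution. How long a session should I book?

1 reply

Your fixed time is twenty minutes per dish, so six dishes take two hours before handling. That only holds if the demonstration leaves the EdU measurement intact, which is worth thinking through because the last tiles are taken after twenty minutes in acid.

The YOYO-1 is bound noncovalently and its brightness depends on its environment in the DNA, so its dimming doesn't imply that your other label is going. Alexa 647 is attached to the incorporated EdU through a stable triazole, and its fluorescence is fairly insensitive to pH. Losing it would essentially require losing the DNA. At pH 3.6 and room temperature, depurination over twenty minutes is far too slight to wash appreciable DNA out of crosslinked nuclei. Any modest brightness change matters little for a positive or negative call, and your no-EdU thresholds already apply to this solution.

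Losing the counterstain would be a problem if you needed it to find the EdU-negative nuclei, since they would drop out of the denominator and inflate the S-phase fraction. But you are using phase contrast, where flat HeLa nuclei are normally easy to recognise at 20x. Swapping PBS for water won't burst cells that are already fixed and permeabilised, either.

As for the student's ten minutes of viewing, the blue excitation is only weakly absorbed by Alexa 647 and illuminates a small patch of the dish. It should have little effect on a tiled count. Because you exchange the liquid at the microscope, the waiting dishes stay in PBS and every dish gets the same acid exposure, so running order shouldn't create a difference between densities.

Book two and a half hours. That covers the two hours of watching and imaging, plus about five minutes per dish for the exchange, mounting and focusing, with scoring done afterwards from the saved images. I'm quite confident the sequence will work as you've described it, and I wouldn't add anything to it.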